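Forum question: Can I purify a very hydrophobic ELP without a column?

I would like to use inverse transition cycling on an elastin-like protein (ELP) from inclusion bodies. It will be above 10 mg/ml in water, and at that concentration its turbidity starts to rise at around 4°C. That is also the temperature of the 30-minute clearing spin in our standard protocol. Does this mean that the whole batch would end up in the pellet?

Best answer: Not necessarily. The transition is spread over a temperature range, so most of the protein can stay in the supernatant even where aggregation is beginning. What you do lose can grow with spin time.

Pre-chill the rotor, resuspend in 4°C water, and start with just 2 minutes at 4°C and 17,000 g. Take off the supernatant and hang on to the pellet until you have seen it on a gel.

The behavior is established for His-tagged ELP[V2Y-45], which can lose about a third in 30 minutes and loses half as much in 2. Early aggregation is a possible cause, though the extra loss may come largely from warming in the centrifuge. Your construct and machine could give different numbers, and any penalty in purity is unsettled.

To find out, give equal aliquots the short and standard spins, measure their temperatures, and load volume-matched pellets and supernatants side by side. Fix the cooling if the samples warmed. Go ahead with cycling, and choose the briefest cold spin that leaves the protein pure enough.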